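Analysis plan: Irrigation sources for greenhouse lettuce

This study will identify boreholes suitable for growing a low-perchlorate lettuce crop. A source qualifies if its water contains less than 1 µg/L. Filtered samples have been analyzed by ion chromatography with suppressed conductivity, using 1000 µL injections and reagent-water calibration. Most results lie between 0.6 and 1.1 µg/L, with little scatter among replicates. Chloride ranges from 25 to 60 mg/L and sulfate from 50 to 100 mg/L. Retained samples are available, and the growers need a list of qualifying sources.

No borehole will qualify on its raw reading. At these modest salt concentrations, the tail of the major anions can reduce apparent perchlorate near the criterion by roughly 30–50%, without harming precision. The shortfall increases with injected volume and at lower perchlorate levels.

Because findings differ among laboratories, we will establish recovery on our instrument. Perchlorate-free waters spanning the boreholes' anion composition will be spiked at 1 and 5 µg/L and injected at 500, 700 and 1000 µL. Recovery will equal the spiked response divided by the response of an equal reagent-water standard.

Each existing result will be divided by the 1000 µL, 1 µg/L recovery for the closest matrix. We will not substitute the higher spike or standard additions, which may understate the loss. Sources with estimates above 1 µg/L will be listed as probable exceedances awaiting confirmation.

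Retained samples will be rerun at a volume giving 85–115% recovery and sufficient sensitivity, if one exists. Dilution is unsuitable at such low concentrations. Mass spectrometry or matrix-matched calibration will decide all borderline or unresolved sources.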